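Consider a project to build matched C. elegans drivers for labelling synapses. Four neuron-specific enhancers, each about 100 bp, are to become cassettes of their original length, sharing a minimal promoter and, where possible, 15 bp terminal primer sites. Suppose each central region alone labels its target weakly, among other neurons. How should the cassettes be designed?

Standardising a part means deciding which of its features can be changed, and here the only guide is what can be removed. Such evidence transfers poorly when activating and repressing sequences are tightly packed, since a fragment may obey different controls from the whole. These centres already lose specificity alone. Writing primer sites over their flanks could yield drivers that label nothing.

Deleting flanks can leave a core active where substituting them, base for base, abolishes expression. The effect is unexplained and its prevalence unknown, so each enhancer needs its own test.

Begin with the shortest native fragment that stays specific. Compare it with versions carrying the primer sequence at the left end, right end and both, and with matching deletions. Score target and other cells in several marked lines. Wherever substitution changes strength or pattern, retain the native ends and use enhancer-specific primers.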